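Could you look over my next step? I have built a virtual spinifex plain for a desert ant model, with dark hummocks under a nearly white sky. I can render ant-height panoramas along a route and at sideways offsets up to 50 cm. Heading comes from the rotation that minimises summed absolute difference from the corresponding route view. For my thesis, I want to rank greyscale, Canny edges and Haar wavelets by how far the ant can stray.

Most people would feed the renders straight into all three matchers and measure the improvement over greyscale. With your white sky, that handicaps greyscale. Hummock-against-sky differences are likely to swamp the sum and pull the match towards close silhouettes, the very things that shift most when the ant strays. Canny and Haar details both turn blank sky into zeros, so their apparent gain mixes two effects.

Begin by exporting the renderer's sky mask and checking that it includes no ground. In greyscale copies of both route and offset views, assign zero to the sky and retain all other values. Confirm that this softens the contrast with the terrain, as zero is simply a convenient choice. This is the baseline to beat, although raw greyscale should stay in your table. The change can be large enough to bring pixels from roughly worst to equal with edges, and past wavelets, at 1°/px.

Next, run everything at 0.5, 1, 2 and 4°/px. Take magnitudes of first-level vertical Haar details, and also try horizontal ones on the coarser images. For each combination, find the offset where 10% of route positions are wrong by more than 22.5°. Vary that angle to see whether the ranking holds.

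Then add 5° and 10° of pitch, the same amounts of roll, and an obstruction. Expect masked pixels to tolerate roll but suffer from obstruction, and wavelets to cope best with strong pitch. Edges resist obstruction, but at coarse resolution slight pitch can remove most of their range.

In unperturbed views, look for a wavelet lead only at the finest resolution, where distant plants yield strong coefficients. Column sums of coefficient magnitudes will show which hummocks carry the weight.

Claim superiority only where an encoding beats masked pixels. These expectations have narrow support, so measure again if you change the vegetation, darken the sky or let the ant follow whole routes.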